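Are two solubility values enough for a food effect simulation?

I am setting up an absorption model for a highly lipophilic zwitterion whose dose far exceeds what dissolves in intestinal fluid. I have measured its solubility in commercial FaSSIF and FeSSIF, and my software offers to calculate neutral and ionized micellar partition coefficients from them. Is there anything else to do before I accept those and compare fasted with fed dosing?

Yes, run matched media containing oleic acid and cholesterol alongside your usual ones: 0.53 and 0.027 mg/mL respectively in FaSSIF, and 6.5 and 0.72 mg/mL in FeSSIF. Test fasted at pH 6.5 and fed at 5, 6.5 and 7.

The missing fatty acid may cut fasted solubility by about half, while fed solubility can rise or fall with pH. Omitting it can flatter fasted absorption and shrink your predicted food effect.

Fit each fasted/fed pair separately, since the equation ignores composition, and report both simulations. Support comes from a single compound, so let your measurements establish the direction.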